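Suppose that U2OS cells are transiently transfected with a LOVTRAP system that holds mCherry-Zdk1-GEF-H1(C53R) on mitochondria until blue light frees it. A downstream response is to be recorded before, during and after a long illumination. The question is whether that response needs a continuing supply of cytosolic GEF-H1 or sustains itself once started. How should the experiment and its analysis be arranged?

The usual approach is to average the response over all cells after the light goes off. That assumes darkness removes the input, which it often fails to do.

Consider what produces a falling trace. LOV2 must revert to its dark state, the cargo must rebind at mitochondria, and the pathway must relax. The first event is fast but doesn't guarantee the second, and only the third is of interest. If a fraction f of cells recaptures cargo, then:

Mean response = f × (mean with recapture) + (1 − f) × (mean without recapture).

The second term comes from cells that are still being stimulated. It can hold the average up even if the pathway is fully reversible. The procedure follows from needing to isolate the first group.

1. Choose the anchor with f in mind. Plain TOM20-LOV2 aggregates and recaptures poorly, on anecdotal evidence, so start with NTOM20-CCL-moxBFP-CCL-LOV2. How much it gains is unsettled, and f is still only about one half after prolonged light. For N usable cells, record about 2N.
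2. Give recapture time to show. After a baseline, apply about 3 μW of roughly 427 nm light for 30 minutes, lower it in three steps over 10 minutes, and allow about 33 minutes of darkness. This is a practical schedule, with no demonstrated effect on f.
3. Observe the input. Measure cytosolic mCherry by epifluorescence, avoiding the nucleus and dense mitochondria.
4. Assign each cell to its group. Recapture means that cytosolic cargo, having risen in the light, falls toward baseline while mitochondrial signal returns.
5. In that group, test whether the response declines as cargo declines.

Persistence in the other group carries no information about reversibility. Exclude those cells, state their number, and draw the conclusion from cells with confirmed recapture.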